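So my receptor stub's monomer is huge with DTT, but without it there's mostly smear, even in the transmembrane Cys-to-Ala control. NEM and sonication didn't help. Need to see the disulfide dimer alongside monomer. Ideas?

Try 1% β-mercaptoethanol in the sample buffer. Your monomer is probably trapped in aggregates, and mild reduction can clear the smear while sparing a transmembrane disulfide. That amount suits the p75 stub, but yours may differ, so run your NEM-treated lysate at 0, 1 and 5% with identical heating and time in buffer. Leave empty lanes between them, because reductant spreads sideways.

Look for clear monomer and a dimer that collapses at 5% and is absent from Cys-to-Ala. Go lower if the dimer disappears, or slightly higher if smear persists. This can reveal the dimer, but won't give its true abundance.

Don't substitute equimolar DTT, which can break the dimer. If DTT is all you have, remove the earlier NEM, add 0, 0.1, 0.3, 1, 3 and 10 mM for ten minutes at room temperature, then quench with 40 mM NEM.

If no concentration works, these are worth testing in order:

- Links may form in the cells through overexpression, which NEM can't undo. Try five- to tenfold less DNA or inducer and harvest at 16 to 24 hours. Less smear relative to monomer supports this.
- Buried cysteines may escape NEM and react on denaturation. Treat intact cells with fresh 20 mM NEM for ten minutes on ice, then lyse in 2% SDS with NEM and 5 mM EDTA at pH 7. Allow 20 minutes at room temperature before heating. Improvement means the smear formed during preparation.
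- DTT may be improving solubility by stripping palmitate from membrane-proximal cysteines. Treat an aliquot with 0.5 M neutral hydroxylamine for an hour at room temperature, which cleaves thioesters but spares disulfides, and see whether bands sharpen.
- Other cysteines may be forming mixed disulfides with cellular proteins. Change all but the transmembrane one, including any in the tag, to Ser or Ala, and compare with a completely cysteine-free version. With one cysteine, the stub can't build a disulfide network.

If the smear persists and the stub has an extracellular lysine or tag, isolate the surface pool by biotinylation or antibody capture to leave intracellular aggregates behind.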